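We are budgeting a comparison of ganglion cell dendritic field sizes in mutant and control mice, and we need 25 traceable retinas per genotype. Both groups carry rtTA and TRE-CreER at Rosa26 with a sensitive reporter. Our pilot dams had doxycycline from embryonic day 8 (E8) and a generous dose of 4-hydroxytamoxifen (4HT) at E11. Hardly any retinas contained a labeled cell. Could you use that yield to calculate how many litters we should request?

That yield would badly inflate your request. By E8, an uninduced Tet promoter may already be unresponsive, probably through epigenetic silencing, which additional 4HT cannot overcome. Repeat the pilot with doxycycline beginning at E2–E4, counted from the plug. Try 1 mg/mL in water through E12, and retitrate the E11 injection. The window is approximate, so verify labeling in both genotypes. Then take each genotype's usable fraction p and budget at least 25/p retinas, dividing by the correctly genotyped retinas per litter. Expect about a third to be blank even then.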